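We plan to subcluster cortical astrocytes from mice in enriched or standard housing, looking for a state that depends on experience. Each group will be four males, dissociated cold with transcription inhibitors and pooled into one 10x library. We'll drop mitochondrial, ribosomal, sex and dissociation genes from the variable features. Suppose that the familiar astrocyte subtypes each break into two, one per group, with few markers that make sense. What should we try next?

Dissociation stress is the usual suspect, but cold handling with inhibitors makes it an unlikely one here.

I'd look at the fact that each group passes through its own single preparation. Whatever is peculiar to a preparation gets stamped on everything in it, and a method that sorts by similarity will sort by that stamp. Here the preparation is the library, and a few genes running high in one could pull matching astrocytes apart. You would count too many states and credit the extra ones to housing.

Your list lets some such genes through. In mouse 10x data, Cmss1 and Cdk8 look like ordinary protein-coding genes, but can be raised throughout one library, even after ambient RNA correction. Misassigned ribosomal RNA reads are a plausible but untested explanation. Add both to your exclusions, along with Gm42418 and Malat1, checking the symbols against your annotation.

Your data may have different offenders, so return to the full object and compare the libraries within each major cell type. Flag genes that move the same way in all of them, starting at an absolute log2 fold change above 1. Keep any coherent program, such as an interferon response, and treat a handful of unrelated genes as suspect. Select 3,000 variable features, remove the exclusions and suspects, and take the top 2,000 into scaling and PCA, leaving the counts intact. Then compare loadings, markers and library composition with your first clustering. Pairs held apart by those genes should merge, while a real state should persist with coherent markers.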